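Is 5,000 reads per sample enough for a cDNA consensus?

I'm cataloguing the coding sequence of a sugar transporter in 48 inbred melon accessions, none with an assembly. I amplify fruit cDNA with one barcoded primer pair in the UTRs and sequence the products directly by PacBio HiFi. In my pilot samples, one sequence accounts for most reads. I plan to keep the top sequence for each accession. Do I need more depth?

Spend the extra capacity on a second forward primer for all 48 accessions. Place one primer close to the start codon and a non-overlapping one farther up the 5′ UTR. Run them in separate, separately barcoded reactions with your common reverse primer, and avoid size selection that would discard unexpected products.

HiFi reads sample the PCR product just as colonies do. A homozygous accession may splice two copies of its first exon onto the same downstream exons. When their UTRs differ, the scarcer transcript can amplify so much better that it supplies most reads. Greater depth and replicate PCRs preserve that distortion.

Group reads by UTR and coding sequence together, then compare the reactions. Keep a single sequence when both support it and no alternative, splice variants aside, recurs above background error. Otherwise, sequence the genomic locus, extending many kilobases upstream, assign the forms to copies or alleles, and catalogue every confirmed one.

It isn't known how common this problem is, and agreement can still conceal a copy that neither primer binds.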